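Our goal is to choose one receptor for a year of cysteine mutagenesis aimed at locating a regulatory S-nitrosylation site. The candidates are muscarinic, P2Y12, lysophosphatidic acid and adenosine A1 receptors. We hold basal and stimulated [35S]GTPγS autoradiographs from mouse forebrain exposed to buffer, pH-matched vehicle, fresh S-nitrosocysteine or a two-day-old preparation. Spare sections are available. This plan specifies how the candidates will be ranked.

A quick ranking by fresh-to-aged ratio could commit us to a receptor that fresh donor hardly affects. S-nitrosocysteine aged in light and air can suppress nearly all stimulated binding in rat sections. Dividing by that remnant would make every candidate seem enhanced, concealing the distinction between muscarinic enhancement and P2Y12 inhibition.

We will therefore score fresh donor, aged stock and vehicle separately as 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal). Because the evidence on aging is qualitative and narrow, we will check our own stock. Loss of all responses relative to buffer and vehicle, including the normally insensitive A1 response, will disqualify it as a control.

Candidates will be ranked by how far their fresh-donor score departs from 100, provided vehicle is inactive. To advance, an effect must disappear with 1 mM reduced glutathione during labeling, recur with fresh S-nitrosoglutathione, and be absent with nitroprusside and 8-bromo-cGMP. Passing will justify follow-up, but it will neither exclude S-thiolation nor prove that the modified cysteine lies on the receptor.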